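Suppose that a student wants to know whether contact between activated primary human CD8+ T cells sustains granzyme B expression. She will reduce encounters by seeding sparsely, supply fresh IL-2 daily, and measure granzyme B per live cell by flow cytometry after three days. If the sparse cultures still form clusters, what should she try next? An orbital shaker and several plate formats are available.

Unequal final cell numbers will not simply scale the signal, because the measurement is made cell by cell.

The harder problem is that the obvious next tool, shaking, acts on the whole culture for days. An intervention chosen to remove one interaction can also reset the condition of the participants, and any outcome tied to that condition moves with it. Granzyme B rises with activation. If shaken cells become less activated, the student will overestimate how directly its expression depends on contact.

In activated human CD4+ cells, gentle agitation can reduce surface CD25 and ICAM-1 despite added IL-2, possibly through loss of signals within clusters. The evidence is thin and laboratories disagree, so for CD8+ cells this is a suspicion to test.

She can try the shaker, provided that she measures the baseline. Each donor's cells should be activated together and divided into identical static and shaken plates at equal volume and density. She should record both markers' intensities at the split, at 48 hours and at harvest, and confirm that clustering falls while viability holds. If the markers drop, she should report any granzyme difference as a combined effect of agitation, contact and activation state, then test contact separately by blocking the adhesion molecule LFA-1 in static wells.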